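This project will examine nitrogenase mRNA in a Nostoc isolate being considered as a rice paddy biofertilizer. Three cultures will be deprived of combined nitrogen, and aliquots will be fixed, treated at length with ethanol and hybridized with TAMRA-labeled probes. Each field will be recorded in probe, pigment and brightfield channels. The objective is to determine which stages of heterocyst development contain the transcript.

Heterocyst detectability by FISH need not decline steadily with age. In Anabaena, labeling can be reliable to about 20 hours, absent near 24 and restored in mature cells near 48, probably through changes in envelope permeability. Ending at the first negative sample could therefore wrongly exclude mature cells.

Collection will continue regardless of blank results, at 12, 20, 24, 32, 40, 48 and 72 hours. The expected pattern rests on one strain and protocol, and this series will establish whether and when it occurs in our isolate.

An observer without access to the probe channel will assign stages. Reduced pigment alone will define proheterocysts, while reduced pigment with a thick envelope will define mature heterocysts. Late signal will never count as evidence that a cell is newly differentiating.

The primary outcome will be labeled cells divided by cells examined, per stage and time, with positivity judged against unprobed heterocysts of the same stage. No steadily falling curve will be imposed. A dip will be attributed to expression only if ribosomal RNA probing confirms access and RT-qPCR agrees. Late positives will be described as a possibly unrepresentative subset.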